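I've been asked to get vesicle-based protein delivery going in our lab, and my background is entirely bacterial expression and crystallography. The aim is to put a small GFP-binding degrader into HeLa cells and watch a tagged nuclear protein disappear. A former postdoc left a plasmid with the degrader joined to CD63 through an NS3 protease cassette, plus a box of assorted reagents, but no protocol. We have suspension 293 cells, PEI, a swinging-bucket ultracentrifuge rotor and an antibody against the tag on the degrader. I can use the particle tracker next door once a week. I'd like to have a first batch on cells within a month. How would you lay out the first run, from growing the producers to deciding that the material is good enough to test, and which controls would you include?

I'd run a small transient batch without NS3 inhibitor, even if there is some in the box. Cargo loaded under inhibitor tends to stay tethered after you wash and warm the vesicles, while uninhibited cleavage appears slow enough for some fusion to load before releasing its cargo. Make it with and without VSV-G, because without a fusogen little degrader is likely to reach the cytosol. Sequence the plasmid first, checking that NS3 is active and the cargo faces the lumen. Find or order VSV-G plasmid (with biosafety approval) and asunaprevir for one control.

In week one, transfect the plasmid directly into your HeLa cells without inhibitor. If nuclear GFP doesn't fall, fix the construct before making vesicles. Then produce in week two, characterise in week three and keep week four for a repeat.

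- Grow 60 ml per condition in serum-free medium at 37°C, 8% CO2 and about 120 rpm. Transfect at 2 million cells/ml and over 95% viability, using 1 µg DNA and 3 µg PEI per ml, with VSV-G as 10% of the DNA. Give one small extra culture 3 µM asunaprevir to mark the uncleaved fusion.
- Harvest at 48 hours, ideally above 85% viability. Spin at 300 g for 5 minutes and 2,000 g for 20 minutes, then filter at 0.45 µm.
- Pellet at 100,000 g for 90 minutes at 4°C, wash in PBS and spin again. Resuspend in 100 µl, even if you see no pellet. Use fresh, or freeze aliquots at −80°C with trehalose and albumin.
- Count particles and blot cells and vesicles for the tag. Expect free degrader plus some fusion roughly 60 kDa higher. The balance may vary with cargo, so check free degrader per particle.

I'd call it good enough with roughly 1e11 particles/ml, a clear free degrader band, and cargo that survives proteinase K unless Triton is added.

Dose 10,000 HeLa cells per well with 1,000, 10,000 and 100,000 particles per cell, and measure nuclear GFP at 6 and 24 hours. Include buffer, VSV-G vesicles without degrader, and the prep without VSV-G. Rescue by MG132 at the early time point supports proteasomal degradation. If free degrader is scarce, change the production conditions or try a DnaB mini-intein modified for C-terminal cleavage in place of NS3.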